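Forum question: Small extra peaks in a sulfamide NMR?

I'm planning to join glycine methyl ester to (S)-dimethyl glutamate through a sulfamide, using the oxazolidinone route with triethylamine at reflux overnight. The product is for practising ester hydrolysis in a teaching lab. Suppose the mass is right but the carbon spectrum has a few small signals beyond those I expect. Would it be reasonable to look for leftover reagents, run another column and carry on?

Best answer: Yes, that is the right way to handle them.

Extra signals need more thought when a sulfamide joins two chiral amino esters. Aspartate–glutamate and glutamate–glutamate sulfamides made by the oxazolidinone route can come out as diastereomer mixtures, and the second isomer is easily dismissed as dirt. For those compounds, you would spike in a reference made from one partner's opposite enantiomer.

Glycine has no stereocentre, however, so your product has just one, on the glutamate side. Inverting it gives the mirror image, which has an identical NMR spectrum in an ordinary solvent. Even complete racemization would add no peaks. If a later use depends on enantiomeric purity, that is a separate measurement, made by chiral HPLC.

Compare the small signals with those of your starting esters, the oxazolidinone intermediate, triethylammonium salts and solvents. If they survive purification, warm the NMR sample and see whether they broaden or merge reversibly, as rotamer signals often do. Keep your route, remove any contaminant on the column and go on to the hydrolysis.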